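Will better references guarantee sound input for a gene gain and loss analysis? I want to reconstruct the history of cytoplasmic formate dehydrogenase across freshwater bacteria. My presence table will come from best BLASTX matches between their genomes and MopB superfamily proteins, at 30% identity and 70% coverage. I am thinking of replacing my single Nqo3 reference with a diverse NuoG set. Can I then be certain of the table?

Most people would expand the references first, and that may help, but no, it offers no certainty. Apparent NuoG subunits can be called formate dehydrogenase despite an Nqo3 reference, though evidence is sparse and the rate unknown. False presences could invent gains or hide losses. Translate and align every hit, however strong, and require cysteine or selenocysteine at the metal ligand position, provisionally accepting in-frame UGA. If many fail, inspect their neighbors, excluding hits beside nuo genes and rechecking those beside formate dehydrogenase partners. Reconstruct the history from the hits that pass.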